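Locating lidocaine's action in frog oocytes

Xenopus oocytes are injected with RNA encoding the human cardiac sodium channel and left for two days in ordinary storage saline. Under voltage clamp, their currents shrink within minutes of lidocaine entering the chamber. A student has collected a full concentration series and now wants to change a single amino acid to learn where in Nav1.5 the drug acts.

The choice of residue follows from the effect being explained. When day-long drug treatment enlarges current, as mexiletine can, the gain may persist in F1760A, making Y1767A the better starting point. These oocytes, however, spent their incubation without drug, and lidocaine inhibited them promptly. The conventional substitution, F1760A, is therefore appropriate, since it removes the principal contact for acute block. Repeat the concentration series on both channels at matched availability and pulse frequency. Divide the mutant's half-blocking concentration by the wild type's. A value well above one implicates F1760.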